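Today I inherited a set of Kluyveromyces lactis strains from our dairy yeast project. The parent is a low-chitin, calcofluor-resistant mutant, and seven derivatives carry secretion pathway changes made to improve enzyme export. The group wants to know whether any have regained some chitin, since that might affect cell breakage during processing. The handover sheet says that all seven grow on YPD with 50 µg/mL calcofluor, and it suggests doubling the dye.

I can't read those plates as seven negatives. In Saccharomyces, modest chitin recovery can be invisible on YPD at this dose. Doubling it would leave me with another ambiguity, because trafficking defects can cause sensitivity at 100 µg/mL with no chitin gain, and all my derivatives have altered trafficking.

I'll try a different medium first: synthetic complete agar with 50 µg/mL calcofluor, buffered with 70 mM potassium phosphate at pH 7.0 so that the dye stays in solution. Baker's yeast reportedly makes more chitin on synthetic medium, which may explain why small gains become visible.

The evidence is slim even there, and I can't assume that it carries over to K. lactis. I'll measure chitin in a few derivatives, looking for one with a small increase and one with none. If I find both, I'll choose the lowest dose that inhibits only the first.

Then I'll spot tenfold dilutions beside the parent and wild type, with dye-free partners, and read them after two and three days at 30°C. I'll report recovery only where a chitin assay agrees.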